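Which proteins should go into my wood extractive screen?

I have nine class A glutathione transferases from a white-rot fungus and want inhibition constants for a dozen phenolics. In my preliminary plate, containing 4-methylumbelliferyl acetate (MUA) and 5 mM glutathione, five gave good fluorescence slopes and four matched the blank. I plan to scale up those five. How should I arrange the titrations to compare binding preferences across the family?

Best answer: Keeping only the enzymes that work with glutathione is the usual shortcut, but it may discard good binding reporters. Class A isoforms can turn over MUA slowly on their own. Glutathione boosts some and makes others undetectable, probably because its site overlaps the one MUA occupies. That explanation rests on kinetics alone.

Before scaling up, retest all nine at zero and 5 mM glutathione, each against its own enzyme-free blank. Use 2 µM protein and 200 µM MUA at pH 8.0, reading for an hour. A slope clearly above either matching blank counts as activity. Include a mock purification to check for host esterase.

Take everything active without glutathione into the screen, and leave glutathione out of the titrations. Vary MUA (S) up to 500 µM and phenolic (I) up to 10 mM, as solubility allows. Obtain Ki by comparing these fits:

Competitive: v = Vmax·S/[Km(1 + I/Ki) + S]

Noncompetitive: v = Vmax·S/[(1 + I/Ki)(Km + S)]

Also add each phenolic to product standards, since quenching can pass for inhibition.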